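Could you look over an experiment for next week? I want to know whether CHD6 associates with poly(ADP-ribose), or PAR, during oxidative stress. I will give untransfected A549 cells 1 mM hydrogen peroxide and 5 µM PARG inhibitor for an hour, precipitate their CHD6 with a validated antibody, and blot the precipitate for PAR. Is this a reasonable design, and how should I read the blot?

Run the immunoprecipitation as you describe, and load the input beside it so that you can see peroxide-induced PAR in the starting material.

This design runs into trouble when CHD6 is overexpressed. Extra CHD6 lowers peroxide-induced PAR in HEK293 and A549 cells, and blocking the degrading enzyme PARG does not prevent the drop. An empty lane is then uninformative, and the protein should be captured on biotin-PAR beads. Your cells are untransfected, however, so they have only their own CHD6 and will induce PAR normally.

Prepare dishes with and without peroxide, keeping the inhibitor in both. Lyse in cold buffer containing protease inhibitors and 5 µM PARG inhibitor, save some input, and divide the rest between the CHD6 antibody and control IgG. Wash, then blot for PAR and CHD6.

PAR enriched over IgG supports an association, which may be direct or indirect. An empty lane, with good CHD6 recovery and clearly induced input, means that no association was detected under these conditions. Go ahead with your antibody pull-down.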